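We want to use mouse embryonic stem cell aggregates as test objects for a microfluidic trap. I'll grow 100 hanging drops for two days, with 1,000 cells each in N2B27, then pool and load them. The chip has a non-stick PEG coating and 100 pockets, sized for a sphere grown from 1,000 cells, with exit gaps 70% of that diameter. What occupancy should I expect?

Sticking to the channel walls is what most people would ask about, and your coating already addresses it.

The dimensions, though, are calculated on the premise that everything placed together ends up joined together. Cells may satisfy that premise in one culture format and not another, and wherever they form several bodies, the number rises while the size falls.

Your gaps leave little room for this. Four equal aggregates from one drop would each have 63% of the design diameter, small enough to slip through. Expect escapes and irregular filling, which could easily be blamed on the chip.

Multiple aggregates, of unequal size, are the typical product of N2B27 drops at your seeding number. The reason hasn't been established. One aggregate is what you get from drops in serum with LIF, or from N2B27 in round-bottomed wells. For a fair test of the trap, seed your 1,000 cells into non-adherent, round-bottomed 96-well plates, verify single aggregates and their diameters at 48 hours, and keep them apart until loading. If you have to use drops, photograph about ten before pooling, and estimate occupancy from how many aggregates per drop fit the pockets and exceed the gap, allowing for transfer losses.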